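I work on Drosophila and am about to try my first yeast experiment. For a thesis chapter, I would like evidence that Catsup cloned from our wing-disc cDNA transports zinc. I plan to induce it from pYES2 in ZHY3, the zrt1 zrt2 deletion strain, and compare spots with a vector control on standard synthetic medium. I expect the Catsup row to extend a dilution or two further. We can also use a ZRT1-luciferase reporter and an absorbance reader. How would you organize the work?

Spot growth in this system reflects how much zinc ends up in the cytosol. Catsup releases zinc from the secretory compartments, and the cytosol receives too much even though ZHY3 imports it poorly. Expect your Catsup row to be weaker than the control. Looking only for extra growth would lead you to dismiss a working clone.

Put most of your effort into the plates. Make galactose/raffinose agar without additions, with 20 µM TPEN and with 3 mM ZnCl₂, plus non-inducing dextrose agar. Equalize the cultures, spot tenfold dilutions of both strains side by side on each, and incubate at 30 °C.

TPEN is a membrane-permeable chelator and restores the growth of cells expressing active Catsup, while zinc makes them worse. Lay the photographs together and make sure that the Catsup row actually gains growth on TPEN. Two rows can also become similar because the control has suffered. On zinc, look for a larger loss in the Catsup row than in the vector row.

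For supporting evidence, grow reporter-carrying versions of both strains in dextrose to OD 0.4, switch to induction medium, and make lysates at OD 1. Read luciferase using equal protein and a Renilla reference. Zinc represses the ZRT1 promoter, so expect a little under half the control signal to remain. Then assay alkaline phosphatase in about 2 µg of protein with p-nitrophenyl phosphate at 405 nm. Activity should drop, suggesting less secretory zinc, although that depletion is not what limits growth. Both assays are indirect, and you need the plates to identify the cause of slowing.

Finish with zinc add-back on TPEN, since it chelates other metals, and a transport-dead mutant at comparable expression to control for burden.

Keep the slow-growing clone, and describe TPEN rescue plus zinc sensitivity in your chapter as consistent with Catsup transporting zinc into the cytosol.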